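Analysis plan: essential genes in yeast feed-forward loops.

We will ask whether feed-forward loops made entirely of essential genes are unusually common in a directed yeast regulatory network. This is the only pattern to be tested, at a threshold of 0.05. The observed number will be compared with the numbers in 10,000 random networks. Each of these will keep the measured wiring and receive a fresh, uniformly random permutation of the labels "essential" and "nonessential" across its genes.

The usual analysis takes one batch of random networks and reports one p-value, which is unsafe when the batch comes from successive edge switches. In a transcription factor network, such batches can disagree sharply, probably because each network is correlated with the last. Rewiring can also alter the total number of connected subgraphs, so that a pattern's count and its share of that total give different answers.

In this study, no edge moves. Each labeling is drawn independently, so there is no sequence of rewired networks to mix slowly or become trapped. The total of connected three-node subgraphs is also identical in every sample. Concentration is therefore the count divided by a constant, and both give exactly the same p-value.

We will accordingly use the standard permutation test. We will generate one batch of 10,000 labelings and let b be the number with at least as many all-essential loops as the real network. We will report the single value p = (b + 1)/10,001 and declare enrichment if it is below 0.05.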